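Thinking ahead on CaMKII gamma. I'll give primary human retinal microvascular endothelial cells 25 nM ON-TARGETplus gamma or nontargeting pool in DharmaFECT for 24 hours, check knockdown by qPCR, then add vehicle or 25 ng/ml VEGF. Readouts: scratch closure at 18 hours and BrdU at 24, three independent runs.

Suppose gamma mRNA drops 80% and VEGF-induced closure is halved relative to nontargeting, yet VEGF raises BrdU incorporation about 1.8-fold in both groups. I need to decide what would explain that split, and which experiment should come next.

Working back from a mistaken conclusion leads first to transfection, since lipid and RNA can alter growth factor responses. However, both groups receive the same treatment, each has a vehicle baseline, and both retain a 1.8-fold BrdU response. A general transfection effect is therefore an unlikely cause of selectively halved closure.

What the nontargeting pool cannot reveal is silencing of an unintended migration gene by the gamma sequences. Pooling and chemical modification at 25 nM reduce that risk, leaving it possible but less likely than an on-target effect. Similarly, qPCR cannot show how much protein remains. Residual kinase might sustain proliferation while limiting migration, so the BrdU result does not prove gamma dispensable.

The likeliest explanation is that VEGF-driven migration needs gamma more than S-phase entry does, with proliferation supported by other pathways, CaMKII delta or remaining gamma. Preserved BrdU incorporation also makes reduced division or general toxicity a poor explanation for slower closure.

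The next experiment should repeat both readouts with two individual siRNAs and rescue by siRNA-resistant gamma, blotting for gamma and delta at assay time. Restored closure would confirm the migration role. Delta and combined knockdown could then test whether redundancy preserves proliferation.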